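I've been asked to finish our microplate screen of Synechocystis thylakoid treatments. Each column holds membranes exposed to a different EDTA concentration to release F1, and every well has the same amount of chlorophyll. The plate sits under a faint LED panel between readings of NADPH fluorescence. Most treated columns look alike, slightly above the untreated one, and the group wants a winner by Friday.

I can't rank these wells, because matching chlorophyll doesn't match light absorption. EDTA takes off chlorophyll-free phycobilisomes as well as F1, so under this panel, better uncoupling is hidden by worse harvesting.

I'll repeat the series through 10 mM, wash into 10 mM MgCl₂, and incubate everything, untreated membranes included, with purified phycobilisomes for 20 minutes away from light. Then I'll pellet, resuspend and plate. The winner should approach reconstituted, unstripped wells containing 2 mM ADP and 5 µM FCCP, probably near twice the coupled rate, though our lighting could change that.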